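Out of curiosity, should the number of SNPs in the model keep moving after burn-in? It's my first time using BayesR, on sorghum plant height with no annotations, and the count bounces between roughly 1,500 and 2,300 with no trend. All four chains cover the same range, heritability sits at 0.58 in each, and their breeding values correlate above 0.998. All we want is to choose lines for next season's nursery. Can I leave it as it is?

Yes, leave it as it is. The count is supposed to keep moving, because BayesR resamples each SNP's mixture class at every iteration. After burn-in, the distribution of that count should be stable, and four chains covering the same range with no trend is just what you want to see.

The range is wide because the data can barely distinguish a tiny effect from zero, and linked SNPs can stand in for one another. Many different SNP sets therefore give almost the same breeding values. With matching heritabilities and correlations above 0.998, running longer is very unlikely to change your choices beyond swapping a few near ties.

To choose the lines, I'd do the following:

- Average the posterior mean breeding values across the four chains, and rank them against your target. For grain sorghum that is often a height window, whereas for forage or biomass you may want the tallest lines that will stand.
- Treat lines near the cutoff as tied when their differences are small relative to their posterior standard deviations. Let yield, lodging, disease resistance or seed supply decide between them.
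- Look at flowering time alongside height, since the two are often related and you could shift maturity without meaning to.
- Limit the number taken from any one family, because relatives tend to rank together and you'll want variation for later crosses.

Agreement between chains shows that the computation is stable, but it doesn't measure how accurately you'll predict field performance. If some candidates have no phenotypes and few close relatives in the training set, their values will be less certain, so keep a few extra if space allows. Planting a couple of familiar checks in the nursery will also make the heights easier to judge.

If you write this up, report the SNP count as a posterior mean with an interval, and avoid reading it as the number of genes controlling height.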